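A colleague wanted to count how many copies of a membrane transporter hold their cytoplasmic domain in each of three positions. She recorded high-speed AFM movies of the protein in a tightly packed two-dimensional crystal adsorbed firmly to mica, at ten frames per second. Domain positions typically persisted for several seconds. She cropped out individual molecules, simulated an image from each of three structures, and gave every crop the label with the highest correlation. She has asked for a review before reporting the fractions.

Her approach suits this sample. Matching to static images becomes unreliable when a molecule slides, rocks or turns between scan lines. Each line then records a different pose, and the score rewards fitting a ragged outline at the expense of the informative domain. Such data call for a classifier and denoiser trained on simulated line distortion.

Here, however, the transporters sit in a firmly adsorbed crystal. Their neighbors hold them in place, so successive lines see the same pose. Domain positions also last much longer than a frame. A static image is a reasonable model, and days of network training are unnecessary.

She should complete the analysis in the ordinary way.

1. Flatten the frames and use one height reference, so that background slope does not influence the match.

2. Render all three structures at the experimental pixel size, using a tip shape that reproduces the unchanging parts of the lattice. Include neighbors wherever the tip would touch them.

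3. Search small offsets around the positions and orientations that the lattice allows.

4. Calculate the pixelwise correlation for each candidate, keep the best score for each state, and assign the highest. Flag near ties and the occasional crop caught during a transition.

5. Run the same matching on noisy simulated images from snapshots that were not used as templates. Merge any states it cannot separate.

6. Inspect difference images around the cytoplasmic domain, since a recurring mismatch could indicate a missing conformation.

7. Divide each state's count by the number of assigned crops, and report how many were left ambiguous. Estimate uncertainty across separate crystal patches, because consecutive frames of one molecule are not independent.

With those routine checks done, she can report the fractions from her template matching.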